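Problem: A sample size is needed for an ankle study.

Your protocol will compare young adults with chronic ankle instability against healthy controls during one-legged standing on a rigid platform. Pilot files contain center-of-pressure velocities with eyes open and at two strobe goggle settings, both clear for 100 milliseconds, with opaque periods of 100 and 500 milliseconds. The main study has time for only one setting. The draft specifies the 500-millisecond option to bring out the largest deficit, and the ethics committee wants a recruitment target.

Revisit the setting first, because it may be the one that separates your groups least. Occlusion equals opaque time divided by cycle time, and frequency equals one divided by cycle time in seconds. Your options are therefore 50% at 5 Hz and 83% at 1.67 Hz. The darker option also flickers more slowly and need not be harder.

Healthy sway tends to level off by about 50% occlusion, while sway with ankle instability may be greater under faster flicker. Provisionally favor 5 Hz, then proceed as follows.

1. Prespecify total or mediolateral velocity, and convert it to 100 × (goggles − eyes open) / eyes open.
2. Estimate the standardized group difference, d, separately for each setting. Averaging settings could dilute it.
3. For 80% power at a two-sided 5% level, recruit approximately 16 / d² people per group. Halving d quadruples recruitment.

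Use a conservative d, since support for the faster setting's advantage is only exploratory. If your pilot used a fixed order or allowed many retries, confirm the choice in a counterbalanced session before committing.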